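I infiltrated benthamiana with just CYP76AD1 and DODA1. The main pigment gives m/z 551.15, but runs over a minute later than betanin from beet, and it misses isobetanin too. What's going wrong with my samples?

Probably nothing is wrong with your samples. You haven't supplied a glucosyltransferase, so the leaf's own enzymes decide where the sugar goes. My best bet is gomphrenin I, a positional isomer of betanin with the same mass and longer retention on C18. It is the main betacyanin to expect from this pair in benthamiana, probably because a host flavonol glucosyltransferase puts the glucose at position 6 of betanidin instead of 5.

I'd check in this order:

1. Mix your extract with the beet extract and inject it. If your peak stays separate from betanin and isobetanin, it is a different compound. If it merges, the shift came from the matrix or injection solvent, so dilute both in starting mobile phase.
2. Compare absorbance spectra in the same run. A maximum near 538 nm supports a betacyanin, but won't reliably distinguish these isomers.
3. Look for an MS/MS fragment at m/z 389. This supports a betanidin hexoside, although it won't locate the sugar.
4. Co-inject gomphrenin I, which should enlarge your peak without splitting it. Gomphrena globosa flowers and ripe Malabar spinach (Basella alba) berries are handy sources. If that doesn't match, report a betanidin hexoside, or purify it for NMR if the identity matters.

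If you want betanin, add Mirabilis jalapa cDOPA5GT, mixing the strains at an OD600 of about 0.2 to 0.3 each, or use RUBY, which carries all three genes. Infiltrate your current pair on the other half of the leaf and harvest at four to five days. The three-gene side should give a main peak matching beet betanin.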